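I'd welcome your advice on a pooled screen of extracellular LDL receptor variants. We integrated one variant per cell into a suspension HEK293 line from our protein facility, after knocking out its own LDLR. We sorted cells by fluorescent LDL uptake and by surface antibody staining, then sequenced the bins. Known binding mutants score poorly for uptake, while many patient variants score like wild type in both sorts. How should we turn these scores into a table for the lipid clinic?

Label the wild-type-like scores "unconfirmed" for now. A production line can make a defective receptor look normal in both function and surface abundance, possibly because it folds borderline proteins unusually well. Your two sorts share that host, so their agreement cannot exclude this. The knockout would not remove a folding advantage, and binding mutants fail even in a forgiving cell.

1. Build a smaller pool containing every variant you hope to call normal. Watch cysteines, glycosylation sites and buried positions especially closely.
2. Include wild type, empty vector, benign variants, binding mutants and, if available, a mild folding mutant.
3. Repeat both sorts in liver-derived cells and an unrelated non-production line, with matched constructs and timing. A host that passes the folding mutant cannot support normal calls.
4. Score each host as (variant − empty vector)/(wild type − empty vector), taking cutoffs from its own controls.
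5. Enter normal for passing both hosts, damaging for failing both, and otherwise host-dependent or indeterminate.

Support for this effect is thin and comes from a different receptor. Comparing your hosts will show whether it matters for LDLR.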